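An assay overlooks real activity when its signal also depends on something else happening.

A surface protein may hold packed bacteria together without making a suspension settle faster, because settling also requires cells to meet and build sinking clumps. Spinning them into a pellet and timing its dispersal exposes the cohesion.

Toeprinting locates obstacles to translation by detecting ribosomes parked on messenger RNA. Some real obstacles leave no band, probably because ribosomes drop off there. A mutant rescue factor that traps them brings those sites into view.

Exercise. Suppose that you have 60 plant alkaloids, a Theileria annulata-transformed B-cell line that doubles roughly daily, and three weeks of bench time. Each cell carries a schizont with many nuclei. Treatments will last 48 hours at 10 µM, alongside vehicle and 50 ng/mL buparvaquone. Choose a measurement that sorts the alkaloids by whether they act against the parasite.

Solution. The convenient choice, host viability, carries a second condition, so compounds meeting only the first would be missed. Just as sticky bacteria must also sink, and obstructed ribosomes must also stay put, cells losing parasites must also stop growing. The inactive list could therefore be too long. Unlike those cases, this one needs no forced contact or trap, since the parasite can simply be stained.

Do so for every alkaloid, because even a reduction comparable to buparvaquone's can leave the host dividing normally for days. Use DAPI and an H3K18me1 antibody, and count parasite nuclei per host cell in at least 50 cells per condition, across three experiments. Avoid scoring the percentage infected, which misses shrunken schizonts. Call hits at three standard deviations below vehicle, without requiring host inhibition, and test any that also reduce host numbers on uninfected cells.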